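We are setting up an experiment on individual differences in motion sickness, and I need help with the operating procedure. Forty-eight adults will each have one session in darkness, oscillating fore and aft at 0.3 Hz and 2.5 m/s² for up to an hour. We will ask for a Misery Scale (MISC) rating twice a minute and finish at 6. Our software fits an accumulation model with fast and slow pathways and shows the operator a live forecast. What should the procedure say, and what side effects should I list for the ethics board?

A rating of 6, mild nausea, can turn into retching or vomiting within 30 seconds, even after a long steady stretch. The scale ranks symptoms without timing them, so finishing at 6 leaves no dependable margin.

1. Decide whether vomiting is acceptable, as this governs everything else. If it is not, finish at the first rating of 5 or more, or at 4 if prevention outweighs data. Tell the board that these cutoffs are untested and offer no guarantee.

2. If you keep 6, list vomiting as expected. Nearly everyone will reach the threshold at your acceleration. Cases equal participants times risk, and a reasonable single-session range is 6–25%, giving about 3 to 12 of your 48 who retch or vomit. Arrange consent and cleaning for 12. If you later test people repeatedly, expect around a quarter to be affected at some point.

3. Instruct participants to speak up whenever symptoms change. Asking twice a minute can miss the whole rise.

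4. Forbid operators to lengthen a run on the strength of the forecast. Your model always settles towards a plateau, so it cannot anticipate a surge. Fit MISC = a·t^b to each person's ratings against time t. When b exceeds 1, symptoms are accelerating and the forecast is at its worst, though a smaller b does not show that continuing is safe.

5. Use the early ratings to measure susceptibility. Divide final MISC by exposure time for those who rise steadily. Model fits up to MISC 3, typically under ten minutes here, appear to track overall susceptibility reasonably well, while fits ending at 2 tell you little.

6. Pilot the procedure and keep recording after the platform halts. Count cases by person and by session, and reduce the cutoff if necessary. Seeing none in n people remains compatible with a risk of about 3/n.

These estimates have a narrow basis, mostly young men who are prone to motion sickness, so your own rate may differ.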